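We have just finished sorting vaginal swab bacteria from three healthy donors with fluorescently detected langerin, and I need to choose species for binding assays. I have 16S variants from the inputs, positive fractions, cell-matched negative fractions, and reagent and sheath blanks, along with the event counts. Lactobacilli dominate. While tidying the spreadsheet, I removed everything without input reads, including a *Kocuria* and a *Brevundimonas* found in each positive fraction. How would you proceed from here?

Restore the deleted rows to their own sheet, because they may include specific binders. The sorter collects stained cells whether they are rare residents or accidental arrivals.

1. On that sheet, retain variants shared by the positive fractions, and assign no scores or pseudocounts. Demote any with comparable levels in blanks or negative fractions. *Brevundimonas* DNA does occur in reagents, so let those controls decide its priority.

2. On your main sheet, require detection in all inputs and more than 0.1% in at least two. Divide positive-fraction abundance by input abundance, multiply by the proportion of positive events, and rank the donor means. Verify that they do not simply follow input abundance.

3. Culture from both sheets, testing every species matched by a chosen variant.

4. Titrate langerin, including your sorting dose, beside unstained and antibody-only controls. Accept binding only if 20 µg/mL mannan and 10 mM EGTA each reduce it. A negative remains inconclusive because glycans vary with strain and growth.

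5. Describe any restored organism that passes as a binder detected only after sorting. Before calling it vaginal, seek it in the original swabs by targeted qPCR.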